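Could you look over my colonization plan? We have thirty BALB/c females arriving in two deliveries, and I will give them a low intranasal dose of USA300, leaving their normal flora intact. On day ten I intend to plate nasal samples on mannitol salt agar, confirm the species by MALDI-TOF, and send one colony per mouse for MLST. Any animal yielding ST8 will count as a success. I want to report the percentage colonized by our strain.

Your scoring rule could give complete success even if USA300 establishes in no animal. Supplier mice sometimes harbor their own ST8 S. aureus, which passes all your tests and may keep the inoculum out. I would change the plan as follows.

1. Take nasal and fecal cultures from both deliveries before dosing, and freeze any S. aureus. A clean first delivery does not clear the second.
2. Remove carrier cages or analyze them apart. Keep shams from each delivery in their own cages to catch missed carriage.
3. On day ten, sequence the spa repeat region from several colonies per mouse, your stock, and any arrival isolates. This is the essential change, because spa can separate strains that MLST groups together. If residents share your spa type, compare genomes.
4. Report the percentage of mice with confirmed inoculum, and state whether the shams stayed negative.

The reports of ST8 residents come from a single facility, so your arrival cultures are your best guide to the risk. Failure in carriers would not show that your dose is too low for noncarriers.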